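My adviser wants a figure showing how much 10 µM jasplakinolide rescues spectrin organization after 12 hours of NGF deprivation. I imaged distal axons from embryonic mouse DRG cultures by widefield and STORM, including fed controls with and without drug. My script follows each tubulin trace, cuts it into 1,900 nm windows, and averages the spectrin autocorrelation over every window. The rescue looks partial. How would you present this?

Make two panels, because your average may blend missing spectrin with disordered spectrin. Deprivation disrupts the pattern without removing the protein. Your drug concentration generally protects the pattern but clears occasional stretches, and those windows can drag the score down.

First, plot the percentage of tubulin centerline carrying spectrin. Second, plot each axon's autocorrelation amplitude, subtracting the 95 nm trough from the 190 nm peak, with empty windows retained and then removed. Keep your distal sampling, as proximal regions seem weakly periodic even in healthy neurons. Depletion is not widely characterized, so judge its size from your fed, drug-treated axons.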